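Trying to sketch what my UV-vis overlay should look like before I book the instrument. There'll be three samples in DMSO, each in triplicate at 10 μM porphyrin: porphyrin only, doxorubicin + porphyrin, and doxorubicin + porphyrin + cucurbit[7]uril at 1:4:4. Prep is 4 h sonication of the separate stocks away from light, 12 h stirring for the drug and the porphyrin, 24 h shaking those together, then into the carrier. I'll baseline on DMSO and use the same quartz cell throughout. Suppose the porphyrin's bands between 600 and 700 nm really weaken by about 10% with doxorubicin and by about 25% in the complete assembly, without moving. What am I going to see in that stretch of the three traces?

Your porphyrin spends its preparation dilute in a good solvent, first being sonicated in the dark and then mixing with doxorubicin and the carrier. Mild warming and long stirring should leave the ring intact, provided the vials stay capped and shaded. When it reaches the beam, it absorbs between 600 and 700 nm through its weak, longest-wavelength Q bands.

Could its companions add anything there? Cucurbit[7]uril has no visible chromophore, so it cannot contribute a band. Undissolved carrier could scatter light, but your ratio puts it at only 10 μM, and any haze would show as a sloping offset continuing beyond 700 nm. Doxorubicin is at just 2.5 μM and absorbs mainly around 480–500 nm, leaving very little in this window under ordinary conditions. Neither is likely to fill in the decrease, so DMSO is a suitable baseline.

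The other consideration is signal size. Taking a rough Q-band extinction coefficient of 3,000–5,000 per molar per centimetre, you would have an absorbance of about 0.03–0.05 in a 1 cm cell. A 10% decrease is then 0.003–0.005, which is small but resolvable on a warmed-up bench instrument using the same cell.

You should see three traces with the same shape and peak positions, with porphyrin alone on top, doxorubicin plus porphyrin at about 90% of its height, and the full assembly lowest at about 75%. For example, a peak of 0.040 would become 0.036 and 0.030. The gaps will be widest at the maxima and close towards the baseline, with no new band or systematic crossing. For a typical free-base porphyrin, sketch the clearest feature near 650 nm, although its exact position depends on your compound. Plot this stretch on its own expanded axis, because the traces will look almost flat on a scale that includes the Soret band.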